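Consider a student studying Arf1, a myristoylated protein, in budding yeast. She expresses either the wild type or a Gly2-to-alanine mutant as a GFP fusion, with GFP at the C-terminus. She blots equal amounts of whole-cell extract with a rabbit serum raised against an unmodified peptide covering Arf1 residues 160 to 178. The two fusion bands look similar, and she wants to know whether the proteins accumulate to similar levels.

Before we accept her reading, we should ask whether the antibody sees both forms. When might it fail? A serum raised against an unmodified peptide near the N-terminus can almost miss the myristoylated protein, even in SDS and even if the peptide leaves out the glycine. The evidence is sparse, but with such a serum you would check against an antibody that binds far from the lipid.

Now look at where her peptide lies. It begins at residue 160, at the other end of Arf1. On the unfolded chain, the fatty acid is nowhere near those epitopes. She is already using the kind of antibody we would choose for the check.

So she can proceed as with any quantitative western. She makes sure the bands fall within the linear range, subtracts background, divides by total protein in each lane, and repeats with independent cultures. If the normalized signals remain similar, she should conclude that the two proteins accumulate to similar levels.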